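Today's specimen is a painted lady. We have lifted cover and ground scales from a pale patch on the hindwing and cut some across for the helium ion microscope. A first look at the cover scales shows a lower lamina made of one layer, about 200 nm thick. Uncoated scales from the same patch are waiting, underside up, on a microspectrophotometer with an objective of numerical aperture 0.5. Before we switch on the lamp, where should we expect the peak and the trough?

We begin by firming up that thickness. The lamina curves, so tilt the stage until the face you see at the measurement site changes from upper to lower. You are then within about 5° of edge-on. Collect at least twelve readings across three scales, and keep cover scales apart from ground scales.

Suppose the mean stays at 200 nm. An ideal film has maxima at λ = 2nd·cosθ/(m + ½), where n is 1.56, d is thickness, θ is the internal angle and m is an integer. At normal incidence we get a peak at 416 nm, with a trough at 624 nm. Average the spectrum over your thickness readings and the illumination cone. Our objective takes off about 2.5%, leaving roughly 405 and 610 nm.

Now comes the step that changes the answer most. Add 40–80 nm to both. Write down 445–485 nm for the peak and 650–690 nm for the trough, because the ideal model gets the shape right but places the features too far toward the blue.

Could we blame tilt? That hides about one nanometer, and we need 20–25. Subtracting a metal coating takes us the wrong way. Raising the index would require an implausible 1.75. Nobody yet knows the cause. Likewise, if you fit a thickness to today's spectrum, expect about 220–225 nm.

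These allowances come mostly from one setup, for laminae of 90–260 nm and light of 400–700 nm, and other laboratories have had mixed results. You will therefore pair sections with spectra at several thicknesses, fit either a wavelength offset or a thickness offset, and try it on specimens you held back.

A steady redward shift is no reason to recut your scales. Erratic shifts or a wrong shape deserve investigation, and index-matched oil will remove the structural color so you can look for pigment. Finally, our prediction concerns the lamina alone, since the whole wing's color also involves pigment and stacked scales.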